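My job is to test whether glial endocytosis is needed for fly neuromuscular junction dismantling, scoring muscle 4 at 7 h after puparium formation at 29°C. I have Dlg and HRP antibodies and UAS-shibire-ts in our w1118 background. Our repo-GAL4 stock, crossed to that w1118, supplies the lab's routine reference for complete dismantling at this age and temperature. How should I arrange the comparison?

Using UAS-only siblings would put the driver on just one side, and a stock's inherited peculiarities can be mistaken for the biology under test. In worms, the background of a stock ceh-17 mutant conceals its sleep deficit. Here the danger would be false arrest, since some repo-GAL4 stocks alone stall 50-70% of junctions and so need their own cross from the outset.

That requires a driver that stalls dismantling under my conditions. But our reference animals are exactly that driver-only genotype, and they dismantle fully. I'll compare driver-plus-shibire animals with UAS-only siblings, rear at 18°C, shift white prepupae together, and score Dlg and HRP separately.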